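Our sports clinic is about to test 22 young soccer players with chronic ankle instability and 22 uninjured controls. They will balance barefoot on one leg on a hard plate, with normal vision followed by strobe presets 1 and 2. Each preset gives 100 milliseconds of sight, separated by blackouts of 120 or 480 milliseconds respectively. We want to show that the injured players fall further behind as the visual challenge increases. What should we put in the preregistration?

Avoid predicting that the gap widens at preset 2. Longer blackouts also slow the flicker, so your presets have no assured order of difficulty.

Report occlusion, blackout / (sight + blackout), and frequency, 1000 / (sight + blackout) for milliseconds. Preset 1 gives 55% at 4.5 Hz, and preset 2 gives 83% at 1.7 Hz. Enter them as categories.

Predict that controls will sway substantially faster than baseline, by a similar amount at both presets. For injured players, predict an equal or smaller increase at preset 2, with the wider group gap at preset 1. That second prediction rests on slim evidence, so register a two-sided group-by-preset test, to be run before any pooling.

Name mediolateral center-of-pressure velocity as your outcome, expressed as 100 × (condition − baseline) / baseline. Have half of each group start with preset 2, so that learning cannot masquerade as a preset effect.

Log every touchdown and retry, since extra attempts bring practice and fatigue. Check those records, order effects and each group's raw velocities before describing either preset as harder.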